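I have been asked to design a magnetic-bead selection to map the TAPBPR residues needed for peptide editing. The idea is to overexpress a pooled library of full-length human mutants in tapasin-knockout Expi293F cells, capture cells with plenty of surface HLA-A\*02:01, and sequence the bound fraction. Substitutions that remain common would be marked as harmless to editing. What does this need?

That map could mark essential residues as dispensable. Even TN6, with its disrupted binding to folded MHC-I, restores surface expression as an overexpressed intracellular protein, and beads cannot tell why a cell carries MHC-I.

I need the library built on the TAPBPR luminal domain fused to the HLA-G transmembrane domain, where rescue occurs with wild type but fails with TN6. Those two chimeras and empty vector will set my capture conditions. I will select in that format, check the expression of depleted variants, and confirm key residues by peptide exchange with purified protein.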